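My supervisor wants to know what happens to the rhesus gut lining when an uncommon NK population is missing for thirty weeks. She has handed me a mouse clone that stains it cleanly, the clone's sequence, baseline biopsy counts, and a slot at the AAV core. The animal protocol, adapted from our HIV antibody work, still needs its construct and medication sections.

I shouldn't inherit that protocol's expectation of rejection. HIV antibodies are unusually mutated, and a mouse binder can last for months without help. Immunosuppressants would muddy my gut readouts, and reworking frameworks could cost binding. I'll therefore propose a small run without either, using the original variable domains on rhesus IgG1-LS, delivered into muscle by AAV9 carrying three miR-142 target sites. Success isn't established across antibodies, so serial bleeds must tell me whether growing anti-drug responses accompany vanishing antibody and rebounding targets. Only then would I add more.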